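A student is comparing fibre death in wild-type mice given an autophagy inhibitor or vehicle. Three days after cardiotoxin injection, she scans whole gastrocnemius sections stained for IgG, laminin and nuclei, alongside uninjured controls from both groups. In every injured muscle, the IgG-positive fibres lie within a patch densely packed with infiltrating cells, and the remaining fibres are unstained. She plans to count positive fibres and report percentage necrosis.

**1. When would such a count exaggerate death?**

It would do so if fibres became permeable but survived, as appears possible across most of an injured muscle with attenuated autophagy. Those fibres contain IgG, and may internalise dystrophin, yet keep their normal size, shape and peripheral nuclei and have no infiltrate around them. They should be scored as leaky and their fate checked around day 6.

**2. Does that concern apply to her sections?**

It does not. All her positive fibres sit inside the infiltrated lesion in both groups, and whole-section scans would have revealed any outlying zone. Widespread leakiness rests on evidence from one mutant line, so giving an autophagy inhibitor is no reason to assume it.

**3. How should she obtain her result?**

She should count as planned. After setting each group's IgG threshold from its uninjured controls, she scores the sections blind and calculates 100 × IgG-positive fibres / all fibres in the section. She then compares percentage necrosis between treatments, using one value per mouse.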